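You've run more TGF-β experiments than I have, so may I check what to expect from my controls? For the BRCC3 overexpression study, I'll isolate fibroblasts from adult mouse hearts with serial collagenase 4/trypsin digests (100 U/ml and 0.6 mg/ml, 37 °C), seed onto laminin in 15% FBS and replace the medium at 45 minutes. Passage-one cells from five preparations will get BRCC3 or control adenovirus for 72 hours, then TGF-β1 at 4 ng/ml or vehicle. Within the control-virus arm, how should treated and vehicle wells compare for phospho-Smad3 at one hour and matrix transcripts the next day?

The comparison depends on the cultures being mostly fibroblasts with room left to respond. A 45-minute attachment step can retain some macrophages and endothelial cells, but expansion in serum and passaging favour fibroblasts, and healthy adult hearts contribute few myofibroblasts. Contaminants would have to make up much of the culture to obscure the response, which is unlikely, and paired wells share the same starting mixture.

Stiff plastic and 15% serum also partly activate fibroblasts, raising baseline Smad signalling and collagen expression. This can compress fold changes, but passage-one cells normally remain responsive, including after control adenovirus, and 4 ng/ml TGF-β1 is a near-saturating stimulus. Reducing serum overnight in both groups would sharpen the contrast.

Treated control-virus wells should therefore show clearly higher phospho-Smad3 than vehicle wells at one hour, probably severalfold, with little change in total Smad3. By the next day, Col1a1, Fn1 and Postn should be higher, with rough increases of 1.5- to 3-fold for collagen I and fibronectin and often larger ones for Postn, Ccn2 and Serpine1. Col3a1 may move less. Some phospho-Smad3 and substantial matrix expression in vehicle wells would be normal.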